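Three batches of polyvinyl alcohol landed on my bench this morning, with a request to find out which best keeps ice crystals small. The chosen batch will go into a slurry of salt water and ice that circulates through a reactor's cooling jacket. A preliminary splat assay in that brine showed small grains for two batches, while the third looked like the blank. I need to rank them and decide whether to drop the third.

Grain size reflects an additive's activity in the particular mixture tested. That matters when someone assays a cryoprotectant in buffer and then freezes cells with it, because inhibition can appear with cells that was undetectable without them. My polymer is going into salt water and ice. No cells will be present in use, so polymer in brine against brine alone is the right comparison.

I will run the ordinary assay with each batch at the intended concentration. I will drop 6 μL from about 1.5 m onto a slide at −78 °C, hold it at −8 °C for 20 minutes, and average the ten largest grains in each polarized field. With at least three independent preparations, I can divide each batch's mean by the brine mean and rank the ratios, with the smallest being best.

If the third batch still matches the blank, I will record no detectable inhibition at that concentration and drop it. The best batch can go on to the cooling loop.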